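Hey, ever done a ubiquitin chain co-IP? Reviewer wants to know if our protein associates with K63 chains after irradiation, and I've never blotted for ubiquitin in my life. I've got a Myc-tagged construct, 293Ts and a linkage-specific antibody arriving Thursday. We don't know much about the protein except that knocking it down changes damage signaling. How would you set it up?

I'd do a Myc IP from irradiated and untreated cells and blot for endogenous K63 chains, running native and denaturing versions side by side. "Associates" could mean that your protein binds chains or is itself ubiquitinated, and the pair helps distinguish those.

- Transfect one 10 cm dish per IP with about 3 to 5 µg of plasmid. After 24 to 36 hours, give 10 Gy and harvest at one and four hours.
- For native IPs, lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and 2 mM MgCl2, with Benzonase to release chromatin proteins. Add protease inhibitors and fresh 20 mM N-ethylmaleimide, which matters because deubiquitinases strip chains quickly. Leave out DTT, which quenches it.
- For denaturing IPs, boil cells in 1% SDS for ten minutes, sonicate, and dilute tenfold in NP-40 buffer.
- Save 5% as input, bind 1 to 2 mg of lysate to anti-Myc beads for two hours at 4°C, and wash four times.
- Run a 4 to 12% gradient gel, wet transfer, and probe for K63, total ubiquitin and Myc. Expect a smear, and use a light-chain-specific secondary if IgG gets in the way.

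Include irradiated empty-vector cells and check gamma-H2AX in the inputs. If you can, run purified K63 and K48 chains to confirm antibody specificity. Skip MG132, since it depletes free ubiquitin and suppresses damage-induced ubiquitin signaling.

A smear above your protein that survives denaturation indicates covalent modification. Signal only in the native IP suggests binding to chains or a ubiquitinated partner, and showing direct binding would take purified protein and chains.

K63 antibodies can be insensitive, so if total ubiquitin shows up but K63 doesn't, pull down with a K63-selective TUBE reagent and blot for Myc. Cotransfecting HA-tagged K63-only ubiquitin, alongside wild type and K63R, is another sensitive fallback, though less physiological. You can prepare and freeze the cell pellets before Thursday.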